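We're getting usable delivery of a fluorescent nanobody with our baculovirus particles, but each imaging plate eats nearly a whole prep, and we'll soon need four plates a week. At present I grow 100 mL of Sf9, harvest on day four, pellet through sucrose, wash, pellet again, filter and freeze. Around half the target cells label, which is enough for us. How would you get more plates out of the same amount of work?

I'd first move your filtration to before concentration. If the nanobody is free inside the envelope, filtering concentrated virus can sharply cut its delivery while barely changing the titre, possibly because the envelope tears and leaks. The second pelleting also encourages clumping, and the filter then removes the clumps.

Clarify at 2,000 g for 10 minutes, pass the dilute supernatant through 0.45 µm PVDF, and pellet once through 25% sucrose at about 80,000 g for 75 minutes at 4°C, using sterile tubes and solutions. Drain well and let the pellet soften overnight in cold PBS before gently resuspending. Aliquot aseptically without filtering again, and culture a sample for contamination. Keep the wash only if free nanobody gives troublesome background.

The gain is hard to predict, so split your next harvest between the old and new methods and compare equal fractions of the starting culture. Judge by cell labelling, since titre and stock fluorescence can both miss leaked cargo. Test a fresh portion against a frozen one too. If freezing costs much, keep a week's supply dark at 4°C, and freeze the rest in single-use aliquots with 5 to 10% sucrose.

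Also find out how little virus you can use, since half the cells labelling may already be a plateau. Run twofold dilutions of both preps down to a sixteenth of your usual dose, in the smallest volume that safely covers the cells. On a duplicate plate, spin the particles onto the cells at about 800 g for 30 minutes at room temperature. Include a few wells incubated for an hour or two in PBS with calcium and magnesium, if the cells tolerate it, as baculovirus often enters better than it does in bicarbonate medium. Score brightness as well as the percentage labelled.

If those changes don't get you to four plates, grow 400 mL in a 2 L shake flask, infecting at your usual density and multiplicity. That is barely more work unless rotor capacity limits you, in which case an overnight spin in large bottles is worth testing. Smaller wells are the other easy saving if you only image a few fields: half-area 96-well plates need about half the material of standard ones.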